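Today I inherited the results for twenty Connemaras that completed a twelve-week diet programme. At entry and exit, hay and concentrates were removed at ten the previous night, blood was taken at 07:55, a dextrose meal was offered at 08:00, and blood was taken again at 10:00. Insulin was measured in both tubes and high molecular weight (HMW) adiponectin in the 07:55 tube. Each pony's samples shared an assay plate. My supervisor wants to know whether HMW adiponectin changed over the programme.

The adiponectin tubes were filled five minutes before the dextrose was offered, after the same overnight feed withdrawal at both visits. That matters because an in-feed glucose test can push the HMW form up by a fifth to a half within two hours, even when total adiponectin looks unchanged. Had one visit used the later tube, the meal could have produced an apparent change over the programme. Here both values are resting concentrations, so I can compare them directly.

I will do the ordinary paired analysis. For each pony, I will subtract entry from exit, plot the pairs and inspect the differences. If they are reasonably symmetric, I will use a Wilcoxon signed-rank test and report the estimated change with its confidence interval. The ten o'clock samples belong to the insulin analysis, and there is no reason to thaw more plasma or adjust the adiponectin results.

I will describe the result as the change in resting HMW adiponectin over twelve weeks, with the usual note that there was no untreated group.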